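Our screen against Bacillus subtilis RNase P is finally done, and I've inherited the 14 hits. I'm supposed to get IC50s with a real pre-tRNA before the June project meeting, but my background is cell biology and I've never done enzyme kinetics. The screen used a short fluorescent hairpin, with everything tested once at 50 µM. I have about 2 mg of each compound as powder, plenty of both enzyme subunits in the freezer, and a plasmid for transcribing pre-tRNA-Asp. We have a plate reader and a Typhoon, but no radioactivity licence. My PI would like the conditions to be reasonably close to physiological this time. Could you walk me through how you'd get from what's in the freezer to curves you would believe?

I'd use a fluorescent pre-tRNA and read cleavage on denaturing gels with the Typhoon. Linearize the plasmid, transcribe with T7 using excess GMPS over GTP, label the 5′ end with iodoacetamidofluorescein, and gel purify. If labelling stalls, unlabelled substrate stained with SYBR Gold works, though less sensitively.

Start with 50 mM HEPES pH 7.5, 150 mM potassium acetate, 3 mM MgCl2, 2 mM spermidine and 0.01% Triton X-100 at 37 °C. Fold the RNAs separately by heating in water for three minutes at 95 °C, cooling, then incubating in buffer for 30 minutes. Add equimolar protein to the enzyme RNA.

With 50 nM substrate, run time courses at 0.2 to 5 nM enzyme. Choose conditions giving linear cleavage of about 15%, then vary substrate to estimate Km and work at or below it, since excess substrate hides competitive inhibitors.

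Before dissolving your powders, compare rates at 0, 0.5, 1 and 2% DMSO, since levels tolerated with a hairpin can inhibit pre-tRNA cleavage at lower magnesium and salt. If 2% is harmless, make 10 mM DMSO stocks. Otherwise, make them more concentrated or use PEG 200, checking solubility and enzyme tolerance. Check stocks by LC-MS.

Retest all 14 at 10 and 50 µM. Give survivors ten threefold dilutions from 200 µM at a constant, tolerated solvent level, with vehicle, solvent-free and no-enzyme controls. Preincubate for 15 minutes, add substrate, quench in formamide/EDTA, and fit fraction cleaved against log concentration.

I'd believe curves with both plateaus, slopes near one and IC50s within twofold across three days. Steep or detergent-sensitive curves suggest aggregation. Expect to lose several hits.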